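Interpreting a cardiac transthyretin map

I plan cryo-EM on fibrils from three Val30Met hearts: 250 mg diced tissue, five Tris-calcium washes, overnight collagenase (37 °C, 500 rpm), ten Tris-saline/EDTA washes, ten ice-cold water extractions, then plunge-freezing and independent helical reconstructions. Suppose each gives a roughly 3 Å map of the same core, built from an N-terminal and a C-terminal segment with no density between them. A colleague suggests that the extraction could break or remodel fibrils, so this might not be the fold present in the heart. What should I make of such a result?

I start with what the map records: the ordered structure repeated across many thousands of fibril segments. Shaking can snap fibrils, but shorter pieces retain their cross-section. To mislead me, extraction would have to repack a tightly hydrogen-bonded stack into one new, uniform fold. Collagenase, mild washes and cold water are very unlikely to do that, and damage would more likely give heterogeneous particles and poor maps. Nor is there much scope for regrowth, since the early washes remove soluble transthyretin. Agreement between hearts is reassuring, although they share a protocol.

Could proteases in the collagenase create the gap? They might trim an exposed loop, but a flexible loop and a missing one both give no density. Cardiac transthyretin deposits also commonly contain fragments cleaved around residue 50 in the patient, so the gap is unsurprising.

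I would take the map as the core fold present in these hearts, with side-chain density confirming the sequence assignment. It describes the dominant extractable, reconstructable fibrils, without establishing their original length, bundling or the absence of rarer forms. I would call the intervening stretch unresolved and, if cleavage matters, compare undigested tissue with the extract by immunoblot or mass spectrometry.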